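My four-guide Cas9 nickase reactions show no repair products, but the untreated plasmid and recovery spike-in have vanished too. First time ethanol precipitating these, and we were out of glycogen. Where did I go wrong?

You most likely lost the pellet during precipitation, since the spike-in vanished too. Nanogram amounts of DNA without carrier can precipitate poorly and leave an invisible pellet that is easily aspirated. This says nothing yet about repair.

Next time, add 10 to 20 µg of linear polyacrylamide or glycogen, 0.1 volume of 3 M sodium acetate (pH 5.2) and 2.5 volumes of ethanol. Chill for 30 minutes, spin at full speed for 30 minutes with the hinge outward, and pipette from the opposite side. Wash with fresh 70% ethanol, dry briefly and resuspend along the hinge wall. Test with spike-in alone first, or use SPRI beads if you have no carrier.

Rinse the original tubes with warm TE and reprecipitate any saved supernatants with carrier, adding salt if you missed it. Your DNA may still be there.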